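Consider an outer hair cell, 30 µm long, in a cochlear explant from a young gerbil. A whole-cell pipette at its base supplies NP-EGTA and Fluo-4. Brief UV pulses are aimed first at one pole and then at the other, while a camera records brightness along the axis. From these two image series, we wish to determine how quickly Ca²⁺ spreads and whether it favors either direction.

Record new series from unpatched cells loaded with AM esters. The reason follows from how the signal forms.

For small changes, excess Ca²⁺, c, roughly obeys ∂c/∂t = D∂²c/∂x² − k(x)c, where D is the buffered diffusion coefficient and k describes removal. With uniform properties, opposite flashes give mirror-image profiles. A pipette alters D by replacing native buffers. By renewing unphotolyzed NP-EGTA, a chelator, it probably also raises k near the base. The profiles then differ because of the apparatus. This mechanism is inferred, but patching can produce a false asymmetry of about twofold, which knowing the concentrations does not repair.

To eliminate that exchange, load 20 µM each of NP-EGTA AM and Fluo-4 AM in DMEM plus 250 µM sulfinpyrazone for 40 minutes at 37°C. Rinse three times with L-15 and image promptly at room temperature, flashing a 5 µm spot for about 5 ms. Find each position's half-rise time t½ in baseline-normalized fluorescence, then fit x = vt½ + b. Compare the speeds v within batches at matched amplitudes, since loading varies.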